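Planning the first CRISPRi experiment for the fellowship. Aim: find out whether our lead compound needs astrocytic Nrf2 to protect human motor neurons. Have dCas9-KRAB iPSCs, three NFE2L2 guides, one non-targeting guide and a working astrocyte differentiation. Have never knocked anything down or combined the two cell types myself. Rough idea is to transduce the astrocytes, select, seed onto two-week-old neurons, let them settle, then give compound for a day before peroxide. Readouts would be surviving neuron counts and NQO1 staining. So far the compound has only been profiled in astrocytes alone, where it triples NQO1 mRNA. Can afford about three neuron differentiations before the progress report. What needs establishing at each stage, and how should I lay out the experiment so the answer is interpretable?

Before spending neurons, compare basal and compound-induced NQO1 in astrocytes in their own versus co-culture medium. Advanced DMEM/F12 can raise basal Nrf2 enough to mask activators, though iPSC astrocytes may differ. If baseline rises and induction flattens, try Neurobasal/B-27.

Then establish protection, since NQO1 induction doesn't guarantee it. Use differentiation one to practice co-culture, confirm induction there, find a peroxide dose killing about half the neurons (try 25 to 400 µM), and test compound with and without astrocytes.

Meanwhile, confirm dCas9-KRAB stays expressed in astrocytes, as it often silences. Pick two guides giving around 80% knockdown and blocking NQO1 induction.

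Use the remaining differentiations for non-targeting astrocytes, both knockdowns and neurons alone, each with and without compound and peroxide. Count ISL1-positive neurons blind in four to six wells, treating differentiations as your replicates.

Protection lost with both guides supports dependence. However, knockdown may itself worsen injury, so count astrocytes too and include several peroxide doses to compare at matched damage. Keep the challenge medium free of pyruvate and catalase (present in Neurobasal and standard B-27, respectively), which destroy peroxide.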